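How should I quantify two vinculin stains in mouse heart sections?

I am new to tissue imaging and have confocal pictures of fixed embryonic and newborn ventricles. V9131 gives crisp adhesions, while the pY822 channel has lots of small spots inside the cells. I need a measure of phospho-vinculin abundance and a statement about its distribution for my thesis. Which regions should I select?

Select entire cardiomyocytes using an alpha-actinin co-stain, keeping those interior spots. At these ages, most pY822 is punctate and cytoplasmic, and V9131 fails to label it, perhaps because the protein changes shape. Selecting only vinculin-positive pixels would throw away much of what you want to measure.

Subtract background and report mean phospho-intensity over the myocytes. For distribution, mark junctions with N-cadherin and calculate their mean divided by the cytoplasm's mean. Judge authenticity by whether the spots disappear in newborn Y822F heart or, less conclusively, after phosphatase. Little overlap with V9131 is expected.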